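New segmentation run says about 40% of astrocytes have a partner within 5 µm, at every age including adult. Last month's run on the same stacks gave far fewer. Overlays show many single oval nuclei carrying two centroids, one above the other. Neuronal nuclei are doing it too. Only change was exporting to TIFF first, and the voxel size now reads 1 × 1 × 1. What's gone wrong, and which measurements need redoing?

The TIFF export almost certainly lost the voxel calibration. The software now treats voxels as cubes, so its smoothing, size and separation settings are wrong, and it splits single nuclei along z. That explains the stacked centroids, the affected neurons and the constant 40% across ages. Your 5 µm cutoff is probably being read as 5 voxels, too.

Read the true pixel size and z step from the original files, then enter them or re-export as OME-TIFF through Bio-Formats. Check that slice count, channel order and bit depth survived. Rerun one stack with last month's settings, which should restore the old count and one centroid per nucleus. If it doesn't, run the original file directly and check whether the segmenter has a separate anisotropy setting.

Then resegment everything from that export, since rescaling coordinates won't repair split objects. Redo counts, densities, neighbour distances, pair fractions, volumes, shapes, per-nucleus intensities and marker-positive percentages. Avoid simply merging nearby centroids, because that would erase real pairs.

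The raw stacks are unaffected, and last month's results should stand if their calibration and overlays look right. Have the pipeline stop whenever voxel size reads 1 × 1 × 1, and keep neuronal nuclei as a routine check for splitting.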